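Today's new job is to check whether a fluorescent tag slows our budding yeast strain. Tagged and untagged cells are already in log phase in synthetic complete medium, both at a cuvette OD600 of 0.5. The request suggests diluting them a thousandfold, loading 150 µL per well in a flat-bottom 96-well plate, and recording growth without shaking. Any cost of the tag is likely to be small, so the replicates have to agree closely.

That dilution gives 0.0005. My first thought was that roughly a thousand founders means about 3% sampling error, so the traces should overlay. But that reasoning treats the culture as a suspension. These cells will be lying on the bottom, each growing into its own little colony, and the signal will depend on which colonies happen to sit in the light path. The resulting scatter could bury the effect of the tag.

I will dilute fiftyfold instead, adding 100 µL of culture to 4.9 mL of medium. Starting at 0.01 should let the growth merge into a lawn. I will also load 200 µL, because smaller volumes encourage mounding, and take readings every 15 minutes with agitation disabled.

I cannot assume that 0.01 suits every reader. My first plate will hold quadruplicates of both strains at 0.0025, 0.005, 0.01 and 0.02. Tomorrow I will compare the curves and inspect the well bottoms, then keep the thinnest start that gives matching traces and smooth coverage. After that I can judge the tag.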